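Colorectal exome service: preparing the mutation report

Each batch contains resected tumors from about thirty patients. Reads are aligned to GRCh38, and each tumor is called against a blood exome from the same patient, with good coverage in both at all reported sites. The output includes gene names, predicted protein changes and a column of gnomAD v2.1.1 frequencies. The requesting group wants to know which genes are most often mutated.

1. Identify what excludes inherited variants. When a population database does that job, an old release can omit common alleles and let them pose as recurrent mutations. Here each patient's blood does it, whether or not the allele was ever catalogued.
2. Apply the usual paired-call quality filters, because sequencing and mapping errors still occur.
3. Keep the existing frequency column. Somatic status rests on the blood comparison, so this report needs no database upgrade.
4. Count each patient once per mutated gene, so that multiple hits do not inflate prevalence, and issue the report.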